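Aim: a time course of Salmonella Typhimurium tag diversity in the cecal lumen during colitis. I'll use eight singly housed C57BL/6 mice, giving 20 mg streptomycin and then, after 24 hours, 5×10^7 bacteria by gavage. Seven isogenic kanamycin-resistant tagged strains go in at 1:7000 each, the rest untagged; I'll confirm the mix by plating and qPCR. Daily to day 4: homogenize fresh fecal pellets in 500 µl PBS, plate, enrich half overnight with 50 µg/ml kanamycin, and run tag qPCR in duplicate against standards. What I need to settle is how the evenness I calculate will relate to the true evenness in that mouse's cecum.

It helps to follow a tagged bacterium through your experiment. It arrives with about 7,000 others carrying its tag, so chance variation in the inoculum is only about 1%. Assuming your background is streptomycin resistant, it grows rapidly in the cleared cecum and then faces neutrophils as colitis develops. Its descendants reach a pellet within hours. They could die on the way, but killing is blind to the tag, so it distorts proportions only if very few survive. The transit delay is short relative to daily sampling and matters mainly during an abrupt change.

The next hurdle is getting into your enrichment tube. At roughly 10^8–10^9 CFU per gram, half of a 20 mg pellet contains 10^6–10^7 bacteria, or about 140–1,400 per tag. That adds only about 3–8% sampling noise, far less than the differences a severe bottleneck produces. The margin disappears below roughly 10^7 per gram, where you have about 14 cells per tag, and at 10^6 you will lose tags by chance. Inflammation can cause a transient dip, particularly around day 2, and sick mice give scant pellets. Such samples would look less even than the cecum, however well the qPCR duplicates agreed.

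In the broth, the cell recovers from the gut and starts dividing after a variable lag. With hundreds of founders per tag, those lags average out. The strains are isogenic and share the same resistance, so overnight growth should preserve their ratios.

I expect your calculated evenness to track true cecal evenness closely at the usual high loads, with a slight downward bias from sampling and qPCR noise. Low evenness in a well-populated pellet should be real. Use kanamycin plate counts to estimate the tagged cells entering each enrichment, and treat samples with fewer than a few hundred in total as likely underestimates. Cecal contents collected on day 4 will give you a direct check against the final pellet.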